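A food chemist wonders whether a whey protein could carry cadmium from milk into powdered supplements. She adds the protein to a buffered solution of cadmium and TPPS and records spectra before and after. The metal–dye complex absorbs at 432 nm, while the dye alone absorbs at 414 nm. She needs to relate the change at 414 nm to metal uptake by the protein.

Most people would write ΔA₄₁₄ = lR(εfree − εCd), with path length l, released dye concentration R and absorptivities ε at 414 nm. But protein captures a fraction f of that dye, giving:

ΔA₄₁₄ = lR[(1 − f)εfree + fεbound − εCd].

Captured dye is red-shifted, so εbound can approach εCd, leaving:

ΔA₄₁₄ ≈ lR(1 − f)(εfree − εCd).

As f approaches one, even complete release becomes invisible. Therefore, include 0.1% SDS to drive f toward zero. Verify that cadmium-free dye with protein and SDS peaks at 414 nm, and then interpret the gain qualitatively.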